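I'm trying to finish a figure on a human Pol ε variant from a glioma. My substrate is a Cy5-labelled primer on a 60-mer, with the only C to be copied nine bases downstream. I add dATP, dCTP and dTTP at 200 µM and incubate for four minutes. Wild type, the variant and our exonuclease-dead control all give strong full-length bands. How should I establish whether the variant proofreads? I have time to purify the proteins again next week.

Change the template before you repurify anything. Similar bands are expected at C, where even proofreading-competent Pol ε reads through readily. It mostly inserts A, which may evade excision, although that explanation is unproven.

Order versions with just one A, G or T in the copied stretch, and drop the complementary dNTP from each reaction. Stay at 200 µM, since roughly 5–35 µM can make your controls indistinguishable. Changing the bases around C is unlikely to rescue the comparison.

Use activity-matched proteins and several hundred times more substrate than enzyme. Take four aliquots a minute apart at 37 °C. Divide full-length signal by full-length plus stalled signal, and average if the ratio is constant and plenty of primer remains. Other groups have had mixed outcomes, so make sure wild type falls below the dead control. A variant that sits near the dead control then probably proofreads poorly.

To check your existing wild type, look for trimming of a mismatched primer without dNTPs. Repeat the C reaction with independent nucleotide and template batches to check for contamination.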